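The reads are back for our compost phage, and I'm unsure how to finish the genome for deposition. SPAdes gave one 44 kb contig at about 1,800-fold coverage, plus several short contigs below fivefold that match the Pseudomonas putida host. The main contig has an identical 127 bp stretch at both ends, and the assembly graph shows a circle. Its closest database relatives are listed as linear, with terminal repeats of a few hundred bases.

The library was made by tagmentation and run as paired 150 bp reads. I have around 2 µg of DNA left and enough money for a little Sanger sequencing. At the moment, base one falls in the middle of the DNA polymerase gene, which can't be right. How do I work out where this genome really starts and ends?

Your genome is probably linear with direct terminal repeats, which assemble as a circle. The 127 bp duplication is SPAdes' k-mer overlap, so remove one copy. Base one is arbitrary.

Tagmentation loses the ends, making PhageTerm unreliable. Instead, locate the likely repeat by aligning with the relatives and looking for a coverage change.

Design two outward-facing primers in unique sequence, about 150 bases inside the predicted repeats, and Sanger sequence the genomic DNA directly, using roughly 500 ng each. Traces should stop abruptly at the termini, often with an extra untemplated A to discard. If they are weak, ligate an adaptor to the remaining DNA, then amplify and sequence both junctions.

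Reopen the contig at the repeat's start, match the relatives' orientation, and deposit it as linear with the repeat annotated at both ends.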